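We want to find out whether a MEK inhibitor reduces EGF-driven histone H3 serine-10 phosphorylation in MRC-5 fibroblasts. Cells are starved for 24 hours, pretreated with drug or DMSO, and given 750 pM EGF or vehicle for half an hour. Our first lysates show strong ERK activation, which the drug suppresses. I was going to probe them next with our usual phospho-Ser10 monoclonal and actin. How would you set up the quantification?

Build it around an antibody to H3K9me2S10ph, with your monoclonal on a parallel blot. The phosphate that EGF adds in these conditions shows up beside dimethylated lysine 9, which blocks many ordinary Ser10 antibodies. Your monoclonal could show no induction, leaving nothing for the drug to inhibit, even if it passes a phosphatase control.

1. Test both antibodies against 0.5 and 1 µg spots of unmodified, K9me2, S10ph and K9me2S10ph peptides. The new one must recognize only the doubly modified peptide.
2. Compare cell cycle profiles across all four groups, since mitotic cells carry abundant dual mark.
3. Block in BSA and find a linear loading range for each antibody.
4. Calculate band/actin, then divide by the mean of that ratio in unstimulated DMSO controls. Keep the two marks separate.
5. Add a group pretreated for two hours with 5 µM SB747651A, an MSK inhibitor that should prevent induction.

Not every laboratory sees this pattern, so establish which mark responds to EGF alone before judging your drug.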